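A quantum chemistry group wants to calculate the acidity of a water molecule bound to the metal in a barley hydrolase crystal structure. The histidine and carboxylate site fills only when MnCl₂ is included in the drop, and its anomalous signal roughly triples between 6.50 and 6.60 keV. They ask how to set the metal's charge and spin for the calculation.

Those settings require knowing the element. Anomalous scattering adds over occupants, including stray zinc, even at a salt-dependent site. For occupancies q:

A = f″(S) × site peak / mean sulfur peak ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn).

Manganese's f″ climbs from 0.5 to 3.9 while zinc's stays at 1.0, so an equal mixture goes from 0.75 to 2.45, roughly tripling. Subtraction cancels the unchanging metal:

q(Mn) ≈ [A(6.60) − A(6.50)]/3.4
q(Zn) ≈ [A(9.70) − A(9.60)]/3.4

Therefore, measure all four energies on one crystal, and bracket other metals found by fluorescence. If both contribute, model each separately.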